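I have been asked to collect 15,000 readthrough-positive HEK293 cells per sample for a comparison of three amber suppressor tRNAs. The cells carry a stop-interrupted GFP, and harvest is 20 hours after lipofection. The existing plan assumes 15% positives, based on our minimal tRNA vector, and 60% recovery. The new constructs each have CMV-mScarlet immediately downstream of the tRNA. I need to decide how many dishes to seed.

Can I carry that 15% over? It belongs to a vector without a Pol II cassette. With CMV firing beside a Pol III gene, the positive fraction can drop severalfold and end up below 2% at my harvest time. Neither a healthy red population nor bright GFP in the remaining positives would warn me.

My first choice is therefore to return to the minimal vector and co-transfect mScarlet. I won't bother reversing the cassette, as convergent placement has the same trouble as tandem.

If I must use these constructs, I will provisionally budget for tenfold fewer positives. Harvest equals events divided by the product of positive fraction and recovery, so I need 15,000 / (0.015 × 0.6), or about 1.7 million cells per sample instead of 170,000.

That margin rests on slim evidence, so I will first try the minimal, combined and co-transfected versions at equal copy numbers with promoterless filler, plus marker alone for background. The GFP-positive share of all live cells will show whether splitting works and will set my dish count.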